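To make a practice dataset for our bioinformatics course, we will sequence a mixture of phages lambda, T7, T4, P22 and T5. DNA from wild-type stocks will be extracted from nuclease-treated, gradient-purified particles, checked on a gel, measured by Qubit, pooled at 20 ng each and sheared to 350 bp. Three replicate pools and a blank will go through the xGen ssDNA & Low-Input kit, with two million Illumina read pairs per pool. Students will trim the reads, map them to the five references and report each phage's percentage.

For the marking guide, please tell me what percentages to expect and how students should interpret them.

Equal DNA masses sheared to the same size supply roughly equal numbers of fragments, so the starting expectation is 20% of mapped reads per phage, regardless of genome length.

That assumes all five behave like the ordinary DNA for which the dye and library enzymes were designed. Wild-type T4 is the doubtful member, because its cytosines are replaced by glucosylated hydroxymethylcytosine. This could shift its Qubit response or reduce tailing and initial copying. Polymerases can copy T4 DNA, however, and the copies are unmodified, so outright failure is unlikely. Which way would each error push the result? Poor copying would lower T4's share, but a weak dye signal would make you pipette extra T4 and raise it. The balance cannot be worked out beforehand and has had to be determined by experiment. Qubit tends to read T4 roughly two- to threefold low, probably because the modification hinders the dye, while single-stranded ligation kits recover it fairly well.

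A threefold error means pooling 60 ng of T4 with 80 ng of everything else, giving about 43% T4 and 14% for each other phage. The evidence for that factor is thin, so put roughly 30 to 55% T4 in the guide, with the remainder divided about equally. To check, measure all five stocks by absorbance and see whether T4 has a distinctly higher absorbance-to-Qubit ratio.

Students should read the percentages as approximate shares of the DNA actually pooled, with a T4 excess pointing to quantification error. Its longer genome supplies no extra fragments per nanogram.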